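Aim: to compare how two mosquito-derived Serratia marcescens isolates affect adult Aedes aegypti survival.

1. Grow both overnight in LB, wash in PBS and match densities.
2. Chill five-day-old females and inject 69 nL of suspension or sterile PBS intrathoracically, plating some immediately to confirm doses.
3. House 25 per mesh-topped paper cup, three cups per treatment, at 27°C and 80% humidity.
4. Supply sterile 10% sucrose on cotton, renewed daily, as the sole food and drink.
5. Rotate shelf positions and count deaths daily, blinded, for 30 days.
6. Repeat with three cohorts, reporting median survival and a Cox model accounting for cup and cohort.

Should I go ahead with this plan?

The outcome depends on what the bacteria encounter once the needle is withdrawn. Injection bypasses the gut wall and places them in nutrient-rich haemolymph at 27°C. Haemocytes attack within minutes, but induced antimicrobial peptides take hours to accumulate, and Serratia marcescens often withstands these defences while secreting proteases and a pore-forming toxin. Mosquito origin offers little reassurance, since a harmless gut resident can be lethal in the body cavity.

At a rough doubling time of one hour, a hundred cells could become a million in about thirteen hours. The dose is unspecified, but 69 nL at an optical density of 1 would deliver roughly tens of thousands. Both groups could therefore be almost entirely dead by the first or second count. Isolates killing at, say, 12 and 22 hours would have the same recorded median, and a Cox model cannot recover the order of deaths within one interval. Plating confirms equal doses, but does not show that they leave enough time to see a difference.

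Other stresses matter less. Chilling and wounding can kill, but the PBS group measures that cost. Females normally live for weeks on sucrose alone, and daily renewal at high humidity limits drying and microbial growth on the cotton. Washed bacteria should change little during a short wait in PBS, while rotation and the model cover shelf and cup effects.

The risk that remains is that rapid killing will make different isolates look alike. This seems likely, although their virulence is unknown. Before committing three cohorts, make two changes. First, run a small pilot with tenfold dilutions to choose a low, reproducible dose shared by both isolates. Second, count deaths every two to three hours through the period of mortality identified by the pilot, including overnight, returning to daily counts for any survivors.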